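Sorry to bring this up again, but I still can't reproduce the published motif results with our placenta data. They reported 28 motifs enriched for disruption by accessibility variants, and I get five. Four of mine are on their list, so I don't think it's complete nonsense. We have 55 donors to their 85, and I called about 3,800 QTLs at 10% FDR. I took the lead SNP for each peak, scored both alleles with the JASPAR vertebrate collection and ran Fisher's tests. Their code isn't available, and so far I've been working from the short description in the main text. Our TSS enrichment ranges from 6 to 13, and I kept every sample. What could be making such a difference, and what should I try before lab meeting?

My best bet is lower power, compounded by testing lead SNPs that often aren't causal. Having four of your five on their list suggests you're recovering the strongest part of the same signal.

First, read their supplementary methods and tables for the variant selection, background, motif library and significance cutoff. Then plot your log odds ratios against theirs for all 28 motifs. Similar effects with wider intervals point to power, while effects shrunk toward zero suggest variant selection or background. If they give only names, count how many have odds ratios above one in your data.

Before lab meeting, I'd try these in order:

- Restrict to variants inside the affected peak, taking the lead or its best proxy at r² above 0.8. Distant leads dilute enrichment, so this is the likeliest quick gain.
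- Use background variants from tested peaks without a QTL, matched for allele frequency, GC content, peak strength and TSS distance.
- Match their definition of disruption. If it isn't given, start with a match at p below 1e-4 on either allele and a score difference of at least two bits.
- Collapse both lists into motif families. Their 28 could include many nearly identical AP-1, TEAD or GATA matrices.

If their QTL list is available, run it through your pipeline. Getting close to 28 implicates the data, while getting five again implicates the method. Subsampling it to 3,800 shows how much QTL count alone matters.

TSS enrichment of 6 to 13 is generally workable for tissue, so I'd keep everyone unless they are clear outliers or show genotype mismatches or maternal contamination. Do check that your QTL model includes accessibility PCs, starting with about five.

If the gap remains, email the authors for their settings, including whether they tested by cell type, since pooling can dilute lineage motifs. If they did, use public placenta single-cell ATAC to restrict both QTLs and controls to each cell type's peaks. Meanwhile, present the effect size comparison. Agreement in direction with fewer significant motifs is a reasonable partial replication with 55 donors.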